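An immunologist would naturally assume that equal attractant in a collagen droplet and its surrounding medium gives cells no direction to follow. They can still drift outward, possibly because collagen holds back some attractant. Treating that drift as zero understates their movement up a real gradient.

A microscopist might likewise trust fluorescent dextran to spread passively through a worm embryo. For unexplained reasons, it concentrates around the division spindle, so a protein that also concentrates there looks unremarkable beside it. Each reference does some of what the test is meant to detect.

**Exercise**

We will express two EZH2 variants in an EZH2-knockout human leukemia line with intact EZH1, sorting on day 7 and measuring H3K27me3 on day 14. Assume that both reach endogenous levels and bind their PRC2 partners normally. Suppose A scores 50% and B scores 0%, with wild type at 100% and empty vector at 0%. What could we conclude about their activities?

**Solution**

Both numbers are distances from a control presumed passive, and whatever that control alone contributes has been taken away from them. Empty vector stands where the uniform droplet and the dextran stood. Its counterpart to drift or accumulation is extra methylation, probably by EZH1 occupying the partners that EZH2 has left free.

We can conclude that A exceeds B, but both are likely to be underrated. If empty vector sat, for illustration, a fifth of the way from truly inactive to wild type, A would be 60% active and B 20%.

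EZH1 protein accumulates in the knockout and subsides once EZH2 is supplied, even EZH2 that cannot catalyze. The proper zero is therefore a catalytically dead rescue. Run Y731F in parallel at matched expression, verify its assembly by co-immunoprecipitation, and check for comparable EZH1 among rescued lines. The gap has no established general size, so measure it by reporting empty vector separately. Call B inactive in cells only if 100 × (B − dead)/(wild type − dead) stays near zero across replicates.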